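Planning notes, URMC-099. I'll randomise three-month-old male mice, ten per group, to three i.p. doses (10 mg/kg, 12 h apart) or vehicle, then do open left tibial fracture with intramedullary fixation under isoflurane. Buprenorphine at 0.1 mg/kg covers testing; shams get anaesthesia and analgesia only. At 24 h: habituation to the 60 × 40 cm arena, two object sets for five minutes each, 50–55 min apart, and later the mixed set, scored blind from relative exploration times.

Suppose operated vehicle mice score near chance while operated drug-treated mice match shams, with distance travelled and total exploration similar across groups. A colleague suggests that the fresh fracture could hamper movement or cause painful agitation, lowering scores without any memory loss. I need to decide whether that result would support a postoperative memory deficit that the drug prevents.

The score responds to how a mouse divides its exploration among objects according to their earlier timing and position. A chance score could reflect lost memory, but could also arise if the animal barely sampled the objects, could not reach them, or was too agitated to investigate.

The colleague's concern is reasonable a day after tibial fracture, but it makes predictions. If memory were intact and lameness were severe enough to abolish preference, operated vehicle mice should cover less of the 60 × 40 cm arena or spend less time at objects. Marked agitation should likewise alter distance or exploration. Neither differs in the supposed result. A relative score also tolerates modest slowing, and the drug-treated mice perform like shams with the same fracture. To preserve the objection, pain would have to erase preference despite analgesia, leave both activity measures untouched, and be relieved by URMC-099. That is possible but unlikely to be the main explanation. Pain that interfered with encoding would instead be one route to a real memory deficit.

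Buprenorphine and residual effects of isoflurane could themselves alter activity or learning. Shams receive both, however, and so do the two operated groups. Provided shams show the expected above-chance preference, these exposures alone cannot account for failure confined to operated vehicle mice.

The result would therefore support a postoperative memory deficit that URMC-099 pretreatment prevents, and the matched distance and total exploration are a sound answer to the colleague. Those measures should be reported for the sample phases as well as the test. The conclusion applies to this object memory task at about 24 hours, and does not by itself separate encoding from retrieval or establish whether the drug acts in the brain or on peripheral inflammation.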